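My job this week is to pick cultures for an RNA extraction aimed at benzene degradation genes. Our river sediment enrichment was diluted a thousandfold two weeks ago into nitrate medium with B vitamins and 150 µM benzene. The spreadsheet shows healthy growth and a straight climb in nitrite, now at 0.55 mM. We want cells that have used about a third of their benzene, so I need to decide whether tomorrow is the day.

Dividing nitrite by ten would tell me to harvest, and I could end up sequencing cells that never touched benzene. At this dilution, other members can make that much nitrite first, possibly from the vitamins. The straight climb suggests little or no benzene consumed, since degradation tends to coincide with slower accumulation. I will hold off, measure benzene in each bottle by gas chromatography, and check whether benzene-free controls make similar nitrite. A slowdown will prompt closer sampling, but I will harvest only when measured loss, relative to uninoculated bottles, reaches a third.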